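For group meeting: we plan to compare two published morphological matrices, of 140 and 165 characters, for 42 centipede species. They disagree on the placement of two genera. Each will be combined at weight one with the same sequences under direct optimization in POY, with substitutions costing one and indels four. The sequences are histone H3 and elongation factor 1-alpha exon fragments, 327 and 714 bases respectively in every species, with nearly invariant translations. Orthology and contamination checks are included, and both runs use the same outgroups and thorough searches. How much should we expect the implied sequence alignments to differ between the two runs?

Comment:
Our morphological matrices can influence the alignments only through the tree. Direct optimization chooses nucleotide homologies to suit each topology, so if the two matrices pull those genera to different places, the implied alignments could in principle follow. With ribosomal loops of varying length we would expect that. What we need to ask is whether these particular fragments offer any competing placements for gaps.

Every species has 327 bases of H3 and 714 of elongation factor 1-alpha, and the translations barely vary, so nothing requires an indel. POY does not know about reading frames, however, and could invent an insertion with a compensating deletion. At our costs that pair takes at least eight steps, so it must save more than eight substitutions to win. Sliding a stretch by a base or two throws its conserved first and second codon positions out of register, usually creating many more mismatches than it removes. Sliding by a whole codon costs still more and misaligns the conserved amino acids.

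Could saturated third positions tip the balance? Across centipedes they may be very noisy, but each is flanked by positions that hold the register, and a stretch long enough to contain nine of them contains about eighteen such anchors. Long repeats could make slippage cheap, but neither protein is built that way. Introns or stray paralogues would be another route to ambiguity, yet we are using exon fragments of uniform length, and orthology and contamination are already being checked. Shared outgroups and thorough searches leave little room for procedural differences either.

We should therefore expect no difference, with both runs implying the same gapless alignment of 1,041 columns, and we can be very sure of it. The trees may still disagree about the two genera, and substitutions may then map to different branches, but that would reflect the morphological matrices acting against identical molecular homologies. We will run the comparison as planned.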